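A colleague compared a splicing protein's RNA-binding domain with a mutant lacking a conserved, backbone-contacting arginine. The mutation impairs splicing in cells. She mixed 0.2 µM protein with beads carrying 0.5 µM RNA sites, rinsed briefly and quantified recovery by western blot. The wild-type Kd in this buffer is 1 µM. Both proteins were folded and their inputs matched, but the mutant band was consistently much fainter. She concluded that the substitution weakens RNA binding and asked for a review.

Her reading is sound. A lost contact can go unnoticed when an extended channel binds tightly and reagents are far above the Kd. Here both concentrations are below the Kd, so only about 30% of even the wild-type protein is bound before rinsing. There is no saturation to conceal a defect, and weaker binding should give a weaker band. She should report the reduced recovery, normalized to input, as planned. The effects of such substitutions vary between reports, so she should check by titration before putting a number on the affinity change.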